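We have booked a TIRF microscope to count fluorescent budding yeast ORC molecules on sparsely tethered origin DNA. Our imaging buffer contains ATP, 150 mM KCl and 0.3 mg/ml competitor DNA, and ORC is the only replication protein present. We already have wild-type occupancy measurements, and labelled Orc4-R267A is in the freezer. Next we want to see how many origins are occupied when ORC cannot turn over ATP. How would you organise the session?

Give your first channel to wild-type ORC with ATPγS, and compare it with a fresh ATP channel. The analogue suppresses turnover while supporting similar origin binding.

R267A could leave origins empty for a different reason. Although its footprints look normal under mild conditions, it misses the approximately sevenfold stimulation by ATP in gel shifts using buffer like yours. How much assay format matters is unsettled, so check it on your surface.

Image each protein with ATP, ATPγS and apyrase-pretreated buffer lacking nucleotide, keeping ORC below saturation. Include an Orc1 Walker A complex and DNA with a disrupted ORC site. Divide the number of DNAs carrying one ORC by the total counted, correct for labelling efficiency, and scale to wild type with ATP.

If ATP fails to raise mutant occupancy while ATPγS supports wild-type occupancy, the empty origins cannot be blamed on blocked hydrolysis.

ATPγS is hydrolysed slowly, so check turnover over the length of your session. Measure dwell times separately, because equal occupancy can conceal different dissociation rates.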